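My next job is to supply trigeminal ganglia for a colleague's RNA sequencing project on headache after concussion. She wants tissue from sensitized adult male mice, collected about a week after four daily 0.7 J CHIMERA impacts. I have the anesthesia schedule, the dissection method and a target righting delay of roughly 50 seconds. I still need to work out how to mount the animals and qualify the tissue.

It would be easy to certify these samples by a whole-animal sign, although she needs a change in one particular pathway. A stimulus can produce the broad sign from several locations and engage the pathway from only some of them.

Here the sign is slow righting and the pathway is trigeminal. If I mount the mice without choosing a contact point, I could send her ganglia from animals that lost consciousness but never became measurably sensitized. She might then conclude that headache leaves little transcriptional trace. Raised Gfap in the brain wouldn't protect us, since glial expression can rise without allodynia.

Although the evidence is limited, it points to bregma: impacts there lower periorbital thresholds and raise ganglion Egr1, whereas impacts about 5 mm forward do neither convincingly, with the same righting delay. So I'll align bregma to the piston using external landmarks and confirm the spot with ink. I'll score grimace around day five, compare periorbital thresholds with shams on day six, and check Egr1 in an aliquot of the day-seven RNA before she commits to sequencing.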